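Dear student,

An assay that is satisfied by a little activity will conceal the loss of a lot.

People check Campylobacter flagella by watching the cells clump and settle. In saline, a partly defective mutant can settle as well as its parent. Adding a trace of detergent can separate them, possibly because it makes sticking together harder.

Membrane biochemists meet this when testing whether proteins associate with lipid rafts. Cold detergent leaves weak and strong associations intact alike, while an intermediate temperature releases the weak ones. Both fields learn more from a harder test. Now to your project.

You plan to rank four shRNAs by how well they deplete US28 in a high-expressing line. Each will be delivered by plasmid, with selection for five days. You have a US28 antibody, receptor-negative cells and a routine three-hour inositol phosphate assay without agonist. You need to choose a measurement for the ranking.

Signalling at high expression is your saline or cold extraction. Ranking by it would compress the differences, and you might reject an excellent shRNA as mediocre.

US28 has an apparent receptor reserve even unliganded, probably because a small amount nearly saturates the pathway. A 90% knockdown leaves roughly half the signal. Unlike the settling test, your assay needn't be made harder, since you can measure depletion directly. Rank by blot, using several exposures and a lysate dilution series. Then measure the winner's signalling against receptor-negative cells, because a vanished band can still leave strong activity.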